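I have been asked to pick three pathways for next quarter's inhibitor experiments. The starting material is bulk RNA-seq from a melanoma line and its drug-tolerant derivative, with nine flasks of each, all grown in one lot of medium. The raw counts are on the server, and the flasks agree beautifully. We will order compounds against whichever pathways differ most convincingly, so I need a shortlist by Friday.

That agreement needs attention first. At low dispersion, signal-to-noise scores climb with read count, letting a few abundant genes carry a pathway. Shuffling flask labels removes those extremes from the null, so gene-set enrichment analysis (GSEA) could nominate false targets despite nine replicates. I'll estimate dispersions in edgeR and boxplot the scores in count-ordered bins of 1,000 genes. If the boxes keep widening beyond a few tens of reads, I'll run preranked GSEA on all expressed genes, unweighted, permuting gene sets. That ignores gene correlation, so I'll cross-check with camera before ordering.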